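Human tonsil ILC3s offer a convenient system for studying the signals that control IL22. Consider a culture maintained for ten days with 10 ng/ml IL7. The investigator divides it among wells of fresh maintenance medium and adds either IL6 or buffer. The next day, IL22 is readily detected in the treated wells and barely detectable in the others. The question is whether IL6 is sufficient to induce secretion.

This comparison establishes only that IL6 works in the presence of IL7. A survival factor may also be a costimulus, and subtracting its solitary effect leaves any joint effect untouched. For IL7 and IL6, evidence of synergy is confined to a mouse lymphoma line, so it must be tested in ILC3s.

The essential addition is an arm without IL7. Wash the cells into IL7-free medium, restore IL7 to half, and treat both halves with 0, 1, 10 and 50 ng/ml IL6. Low doses expose interactions that saturation conceals. Give each arm separate control wells containing 10 ng/ml IL23. After 24 hours, measure IL22 and viable cells, and calculate at each dose:

Interaction = (both − IL7 alone) − (IL6 alone − buffer).

Positive values in independent cultures support synergy, provided they persist per viable cell and the deprived cells remain responsive to IL23. Where withdrawal causes damage, shorten it or use minimal IL7, and state the conclusion as conditional on IL7. Earlier priming and later enhancement both remain possible.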